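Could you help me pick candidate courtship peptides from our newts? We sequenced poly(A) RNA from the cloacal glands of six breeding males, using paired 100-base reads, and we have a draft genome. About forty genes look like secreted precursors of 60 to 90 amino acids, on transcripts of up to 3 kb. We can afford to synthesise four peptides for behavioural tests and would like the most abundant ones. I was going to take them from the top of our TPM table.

Your reads come from fragments of the entire RNA, including untranslated regions. A long, deeply covered 3′ untranslated region can therefore give a scarce peptide a high TPM.

Align to the genome with a splice-aware aligner and verify each precursor's start and stop codons. Divide aligned bases within that coding sequence by its length, counting overlapping mates once. Scale these depths to total one million across all coding genes per male, then rank by the mean. Before ordering, view each leader's coverage and confirm that reads span the mature peptide region.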